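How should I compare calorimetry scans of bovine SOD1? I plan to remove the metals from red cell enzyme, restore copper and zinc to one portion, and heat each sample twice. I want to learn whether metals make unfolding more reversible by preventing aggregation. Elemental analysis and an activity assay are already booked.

Neither booked test measures thiols. Human SOD1 loses most free cysteine labeling after acidic EDTA treatment and reloading with metal salts, so check whether the bovine enzyme does too.

Compare maleimide-PEG gel shifts and metal occupancy for untreated, stripped and reloaded portions. If reloaded enzyme resists aggregation better than untreated enzyme, strip it again, confirm metal loss, relabel, and rescan identically beside the original stripped portion. Attribute that extra resistance to metals only if aggregation comes back, and if labeling remains depressed, limit your conclusion to the modified enzyme.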